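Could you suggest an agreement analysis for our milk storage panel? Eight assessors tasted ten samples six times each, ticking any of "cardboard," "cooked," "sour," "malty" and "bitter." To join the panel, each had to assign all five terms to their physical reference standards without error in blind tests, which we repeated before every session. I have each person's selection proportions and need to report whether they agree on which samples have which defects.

Comparing checklists word by word understates agreement when people have personal vocabularies, so that one calls a flavor "cooked" and another calls it "malty." In that case, you would compare distances between samples calculated within each person. Your assessors, however, matched every term to the same reference before every session. A given column means the same thing for everyone, so compare the words directly.

Make a table of ten samples by five terms for each assessor. For each term, calculate Pearson's r across samples for all 28 pairs of assessors, and report the mean. If someone's proportion for a term never varies, that correlation is undefined and should be marked as such. Obtain confidence intervals by jackknifing, leaving out one assessor at a time, because pairs share people.

Plot the proportions as well, since two assessors can correlate closely while one reports a defect much more often. Finally, tabulate the panel's mean for each sample and term. That table shows which milk has which defect, and the correlations show how consistently the panel tracks it.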